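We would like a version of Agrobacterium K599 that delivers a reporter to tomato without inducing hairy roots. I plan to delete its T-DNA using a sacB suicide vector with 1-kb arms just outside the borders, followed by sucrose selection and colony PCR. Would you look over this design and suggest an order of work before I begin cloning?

Your design is appropriate. Suicide donors can give no detectable crossovers at the Chry5 T-DNA, where a replicating donor with colored markers can recover the deletion. Your target is the K599 T-DNA, however, and conventional exchange is known to remove it. Your 1-kb arms suit that approach, and you will avoid an FRT scar.

1. Confirm that the parent is sensitive to your selective antibiotic, then introduce the donor and select, with a no-DNA plate alongside.
2. Identify integrants by junction PCR.
3. Grow a few separately without antibiotic and spread them on sucrose.
4. Restreak survivors and check that they have lost the vector's resistance.
5. Use primers outside both arms to identify deletions, since some survivors will have reverted to the parent arrangement.
6. Sequence the chosen clone and confirm that it induces no hairy roots, using the parent as a positive control. Test reporter delivery in a separate assay.

Go ahead and clone the arms into the suicide vector you already have.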